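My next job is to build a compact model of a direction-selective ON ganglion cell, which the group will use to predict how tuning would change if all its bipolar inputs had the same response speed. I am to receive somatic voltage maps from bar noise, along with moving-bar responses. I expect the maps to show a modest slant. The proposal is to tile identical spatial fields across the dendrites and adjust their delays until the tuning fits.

These maps arise by averaging somatic voltage after each bar appears, so every pixel reflects many inputs together. A gradient in excitatory center kinetics shows as a slant. In simulated ganglion cells, though, size and surround gradients generate selectivity without any distinctive feature, and they can coexist with a kinetic one. Center size alone is nearly as effective as kinetics. Assuming identical spatial fields could therefore make me credit timing with everything and wrongly predict that tuning will vanish.

I need bar-noise maps of individual inputs. I will request glutamate imaging, starting with entry-side and exit-side terminals in a few cells to see whether differences are resolved above repeat variability. Then I can fit each input's width, surround and time course.

My first attempt will be to sum those fitted inputs and predict held-out motion responses. Selectivity is ΣR(θ)cos(θ)/ΣR(θ), with R the peak response and θ the angle from the preferred direction. If the predictions match, I will equalize kinetics alone and recompute it.

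I will hold the forecast until I have those input maps.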